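This guidance is for validating and interpreting long-term S100A11 knockdown in mouse liver. Checking related genes by qPCR or in short cultures can falsely suggest specificity. In male mice with Pten-deficient fatty liver, AAV8-delivered shRNA against S100A11 partly depletes the related protein S100A10 within a month while sparing its mRNA, and the protein is still low at five months. Three days of siRNA in cultured hepatocytes leaves it intact.

The loss probably arises after transcription. It could be a slow response to losing S100A11, or an off-target effect of the shRNA.

Silencing S100A10 itself reduces diet-induced fibrosis and raises tumor number in fatty liver. The secondary loss may therefore supply part of the fibrosis benefit of S100A11 knockdown and hide a fall in tumor number. Alternatively, S100A11 loss alone may reduce fibrosis without affecting tumor number. Results differ between labs for unknown reasons, with prolonged AAV8 knockdown of S100A10 reducing steatosis but four weeks of adenoviral knockdown accelerating it in high-fat-fed mice. The secondary loss could inflate or mask a steatosis benefit, so check the direction in your own model.

Measure both proteins by western blot, alongside their mRNAs, in seven or eight livers each from knockdown and control-shRNA mice. Do this at one month and again at the endpoint, since knockdown can fade to about half by ten weeks. One way is to run 10 µg of protein on a 15% gel and probe with antibodies that distinguish the two proteins.

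If S100A10 falls, first try a second S100A11 shRNA, and switch to it if it lowers S100A11 as much but spares S100A10. If the loss persists, add an S100A10-only knockdown group to establish its effects, and restore S100A10 during S100A11 knockdown to see which outcomes belong to S100A11.

Score tumor number and volume separately. In Pten-deficient liver, S100A11 knockdown roughly halves tumor volume without clearly changing number, so counts alone miss the benefit.

The secondary loss is established for shRNA in male Pten-deficient liver. In females, other liver models, knockouts or inhibitor experiments, run the inexpensive blot anyway, and confirm a loss before adding animal groups. qPCR remains suitable for confirming that the target transcript falls, and where S100A10 protein holds in treated liver, the usual comparison with control shRNA can proceed.

By default, blot S100A10 in the treated livers, and attribute outcomes to the knockdown treatment rather than to S100A11 itself until S100A10 is shown to be preserved or has been restored.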